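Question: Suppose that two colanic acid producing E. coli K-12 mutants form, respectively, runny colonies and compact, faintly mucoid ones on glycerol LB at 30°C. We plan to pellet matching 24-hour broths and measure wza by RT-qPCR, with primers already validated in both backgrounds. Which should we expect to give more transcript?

Best answer: Primer bias is the obvious suspect in such comparisons, but your validation removes it.

You are predicting production from something that also involves release, and poor release can disguise a vigorous producer. Similarly, dying kidney cells on a chip may add no extra injury marker to the outflow, possibly because they shed less. Runny growth is your outflow, so betting on it could seriously underrate the compact strain.

Either could win. Plates cannot rank expression, probably because mucoidy largely reflects shed polymer, and the compact strain could be severalfold higher with its capsule anchored. It might also pellet badly, leaving you an unrepresentative sample. Test 1 ml at 3,300 × g for 10 minutes, and if the supernatant is turbid, extract both strains without spinning. Normalise wza to 16S rRNA and the parent, and add an exponential-phase sample, since the order can change.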